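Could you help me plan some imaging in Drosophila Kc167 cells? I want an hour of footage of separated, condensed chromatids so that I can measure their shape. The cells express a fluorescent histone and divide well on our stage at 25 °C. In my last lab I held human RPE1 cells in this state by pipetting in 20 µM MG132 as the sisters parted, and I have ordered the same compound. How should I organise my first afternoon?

Spend it finding out how far ahead your cells need the drug. Your RPE1 timing works because MG132 acts quickly there. In another fly line, S2, cells dosed at separation simply finish mitosis, and the ones that arrest enter anaphase about 30–60 minutes after dosing. That estimate has limited support and may not transfer to Kc167, so run this pilot.

1. Save the positions of many metaphase cells without favouring those about to divide, and photograph each.
2. Bring the dish to 20 µM MG132, start a timer, and leave the drug on.
3. Image all positions every five minutes or so for at least two hours.
4. Score each whole movie as normal exit, metaphase arrest, or separated chromatids that stay condensed long after untreated cells rebuild nuclei.
5. Plot outcome against the interval from addition to separation.

Your window lies between the normal exits and the point when cells stop entering anaphase. If it is near zero, keep your old routine. Otherwise, always dose a group in advance and measure the cells that separate within that window.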